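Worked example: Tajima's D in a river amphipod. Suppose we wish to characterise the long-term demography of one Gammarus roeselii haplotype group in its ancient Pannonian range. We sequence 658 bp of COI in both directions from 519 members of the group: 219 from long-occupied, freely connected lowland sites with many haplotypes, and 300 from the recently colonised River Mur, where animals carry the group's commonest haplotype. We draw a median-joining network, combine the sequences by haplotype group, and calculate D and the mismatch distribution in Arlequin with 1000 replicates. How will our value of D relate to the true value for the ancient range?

Tajima's D compares two estimates of diversity, mean pairwise difference and the number of segregating sites scaled for sample size, which should agree in a stable, randomly sampled population. Your target is the ancient range, but 58% of your sample comes from a recent colonisation carrying one haplotype. Belonging to the same haplotype group does not give those animals the same demographic history, so the question is whether adding them lowers both estimates equally.

It does not. The 300 Mur sequences add no segregating sites, and raising the sample from 219 to 519 lowers Watterson's estimate by only about 13%. Pairwise diversity falls much further, because a third of all pairs are now identical Mur pairs. If the commonest haplotype sits at the centre of a roughly star-shaped network, it drops to about 42% of its lowland value. As a rough illustration, 30 segregating sites and a mean pairwise difference of 2 would give D of about −1.7 in the lowlands and −2.1 after pooling. The shift could be larger if the lowlands are nearer equilibrium, although its size depends on how central that haplotype is.

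The 1000 replicates will not correct this, because they simulate a random sample from one population. The mismatch distribution will also gain a large peak at zero, distorting the model fit and any expansion date. Structure among the lowland sites could push D upwards, but their free connection makes that a minor concern.

You should therefore expect your D to be more negative than the true value for the ancient range, exaggerating or even creating a signal of expansion. Calculate D and the mismatch distribution from the 219 lowland sequences alone. Keep all 519 in the network, coloured by region, and describe the Mur separately as a founder population, for which D is undefined if there is no variation.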